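If you scored pollen for a living, you would expect agreement between slides to mean that your viability figure was right. Yet certain varieties shed stained specks, probably cytoplasm, which the computer accepts as viable grains. Every slide has them, so every slide gives the same overestimate.

Replication is no more help to someone imaging bacterial cultures infected with a virus. Mutants lacking the matrix that holds biofilms together can form clumps anyway, and well after well is scored as biofilm. In both jobs, an impostor meets the visual definition, and repetition merely measures it more precisely.

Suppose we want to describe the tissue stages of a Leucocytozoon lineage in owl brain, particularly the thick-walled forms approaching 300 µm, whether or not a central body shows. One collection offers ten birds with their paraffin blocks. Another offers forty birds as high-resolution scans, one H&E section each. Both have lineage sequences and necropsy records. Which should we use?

Forty sounds safer, but those scans often leave us only a wall and its contents to judge by. What could meet that definition, as the specks and clumps did? Ordinary meronts, each usually under 50 µm, can fill a blood vessel and together pass for one megalomeront. We could credit the lineage with a stage that we never saw. This has seldom been documented, so treat it as an alternative to exclude. And although the other two impostors can be filtered by size, ours cannot.

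Take the blocks, because they let you ask whether the capsule is really a vessel. Cut neighbouring 2 µm sections and label smooth muscle actin, checking that normal vessels stain. Then look for a cellular lining, luminal erythrocytes and branches joining nearby capillaries. Demand several features together, since a ruptured megalomeront can admit blood. Search deeper for a central body, the enlarged host nucleus, and withhold the stage if neither identity is supported.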